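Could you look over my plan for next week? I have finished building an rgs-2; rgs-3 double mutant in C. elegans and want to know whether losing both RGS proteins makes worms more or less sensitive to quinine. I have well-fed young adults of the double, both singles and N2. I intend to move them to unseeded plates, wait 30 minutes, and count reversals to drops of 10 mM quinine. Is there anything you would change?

I would replace the single wait with a time course of at least 60 minutes, with N2 at every point. These mutants go from looking defective to looking hypersensitive as time off food increases, and they switch at different times. Expect the singles to switch by about 30 minutes. The double needs about 45 minutes to become equally hypersensitive to dilute quinine and about 60 to avoid strong quinine normally. Your plan could label it insensitive just before it shows the opposite phenotype, even with perfectly matched controls.

1. Assign separate animals of all four strains to 10, 30, 45 and 60 minutes off food. Stagger the transfers so that each plate is scored close to its assigned time.
2. Test buffer, 1 mM quinine and 10 mM quinine at each time. The strong dose reveals failure to respond, but you need the dilute dose to see hypersensitivity.
3. Place the drop ahead of a worm moving forward, and count a reversal within four seconds of contact.
4. Score at least 40 worms per strain, solution and time, spread over three days. That pins differences down only to about 20 percentage points, so add worms if smaller effects matter.
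5. Subtract the N2 fraction responding from each mutant fraction at the same dose and time. N2 avoidance also falls off food, so an early control cannot serve for later points.
6. Plot the differences against time, test the genotype-by-time interaction, and continue past an hour if any curve is still rising.
7. Choose routine testing times from the curves, confirm them with fresh worms, and report each phenotype with its dose and time.

Recovery at 10 mM together with hypersensitivity at 1 mM would fit excess signaling, which you could test by calcium imaging. The timings rest on limited evidence, so let your own curves decide.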